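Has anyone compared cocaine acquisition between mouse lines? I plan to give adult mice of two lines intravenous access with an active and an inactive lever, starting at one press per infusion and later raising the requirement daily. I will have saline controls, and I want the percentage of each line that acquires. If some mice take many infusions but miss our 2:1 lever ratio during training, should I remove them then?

Such records arise when an animal earns plenty of drug while pressing both levers. Among adolescent rats taking nicotine, some of these animals discriminate once the requirement rises, and counting them narrows a strain gap. That isn't established for mice on cocaine, so check in yours.

Set an intake cutoff and late scoring window beforehand. Advance high-intake mice that fail only discrimination, counting them as late acquirers if they reach 2:1. Retesting failures can only add passes, so that total isn't automatically truer. Report the gap between lines under both counts, alongside every mouse's intake.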